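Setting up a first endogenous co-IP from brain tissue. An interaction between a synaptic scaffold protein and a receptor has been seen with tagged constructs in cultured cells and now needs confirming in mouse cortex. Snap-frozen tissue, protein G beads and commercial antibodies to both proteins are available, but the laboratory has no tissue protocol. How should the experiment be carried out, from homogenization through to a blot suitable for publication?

Immunoprecipitate from a crude synaptosomal fraction extracted with deoxycholate. Solubilization is the main hurdle, because postsynaptic scaffolds largely stay in the pellet with Triton alone. Keep everything cold unless stated, with protease and phosphatase inhibitors throughout.

1. Homogenize about 100 mg of cortex straight from frozen in 1 mL of 0.32 M sucrose, 10 mM HEPES pH 7.4, using 12 strokes of a glass-Teflon homogenizer.
2. Spin at 1,000 g for 10 minutes, then spin the supernatant at 12,000 g for 20 minutes.
3. Resuspend that pellet in 50 mM Tris pH 9 with 1% sodium deoxycholate and incubate for 30 minutes at 37 °C.
4. Dilute fivefold in 50 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100. Clear at 100,000 g for 30 minutes, since residual membrane fragments can mimic an interaction. Save input and pellet.
5. Preclear with protein G beads, then incubate 0.5 to 1 mg of protein overnight with 2 to 5 µg of antibody or matched IgG.
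6. Add 25 µL of beads for two hours and wash four times in dilution buffer containing 0.1% Triton.
7. Elute in reducing sample buffer at 50 °C for 15 minutes, as boiling aggregates many receptors.
8. Run 2 to 5% input beside the IgG and specific IPs, and probe for both proteins. Use a different host species for blotting, or a light-chain-specific secondary, to avoid heavy chain signal.

Before the first IP, blot extract and pellet to confirm that both proteins dissolve. If the bait comes down alone, try 1% Triton or CHAPS extraction, or DSP crosslinking before solubilization.

For publication, show reciprocal IPs, repeat with three animals and keep uncropped blots. Repeating the IP in bait-knockout cortex is the strongest specificity control, and proximity ligation on sections helps show that the proteins were together before lysis.

If the bait has a close paralog or splice isoform, probe the input, IgG and IP lanes for that too, since an antibody that looks specific on Westerns may still capture the native relative and its partners. If the relative comes down even from the knockout, change antibody or report the isoform as unresolved.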